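A protein fresh from E. coli can light up a phosphate-detecting blot before anyone adds a phosphate-attaching enzyme. The bacterium's own enzymes are probably responsible, but without an untreated sample, the band looks like a successful reaction.

Conversely, HepG2 liver cancer cells hold almost no RNA for the common enzyme NSD1. Silencing it there probably accomplishes little, which invites the false conclusion that other enzymes compensate for the knockdown. Both errors come from presuming a host's contents.

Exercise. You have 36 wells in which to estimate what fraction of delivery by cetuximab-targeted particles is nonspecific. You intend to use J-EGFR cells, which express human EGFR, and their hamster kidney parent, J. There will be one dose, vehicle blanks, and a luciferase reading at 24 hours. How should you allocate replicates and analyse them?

Solution. Simply splitting the wells between lines presumes that the parent contributes no targeted uptake, and unexamined host activity ends up under the wrong heading. As with HepG2, expression needs checking; as with E. coli, the risk is something extra. Anti-human EGFR antibody stains J cells, and cetuximab can suppress their faint signal, probably by covering hamster EGFR. Dividing parental by engineered signal could thus inflate the nonspecific fraction.

Use six groups of six wells: each line with vehicle, particles, or particles plus excess cetuximab. Supply about 80 µg/mL from an hour before dosing onward, having checked that inhibition is maximal. Subtract blanks, then divide blocked by unblocked J-EGFR signal to obtain the nonspecific fraction. Repeat that calculation within J cells before describing any of their signal as nonspecific.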